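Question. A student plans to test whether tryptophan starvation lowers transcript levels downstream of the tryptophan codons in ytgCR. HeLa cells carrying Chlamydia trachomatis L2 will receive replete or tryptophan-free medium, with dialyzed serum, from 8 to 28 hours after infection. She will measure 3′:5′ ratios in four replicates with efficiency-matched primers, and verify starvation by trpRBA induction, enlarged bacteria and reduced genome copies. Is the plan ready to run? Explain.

Model answer. The design applies a single intensity of stress, and vouches for it with effects other than the one being studied. Because different effects begin at different intensities, a system that is able to respond may give no signal at all. Cancer cells offer a similar pattern: without glutamine, they can ignore the usual dose of the inhibitor CX-5461, for unknown reasons, yet respond to a higher one.

Here the customary dose is medium withdrawal. It lifts trpRBA repression, but host tryptophan probably keeps enough tRNA charged to prevent the downstream loss, called polarity. The student would see unchanged ratios and wrongly conclude that starvation cannot polarize ytgCR.

The plan is therefore not ready. Withdrawal can raise trpRBA about 100-fold and drive the bacteria into persistence without ytgCR polarity, so none of her three checks validates a negative. She should add 120 µM indolmycin in tryptophan-free medium to block tRNA charging, keeping her existing arms as vehicle controls, and confirm with titrated interferon-gamma. Before interpreting any flat ratio, she should require a known polarity response, a fall in ytgD:ytgA relative to the controls.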